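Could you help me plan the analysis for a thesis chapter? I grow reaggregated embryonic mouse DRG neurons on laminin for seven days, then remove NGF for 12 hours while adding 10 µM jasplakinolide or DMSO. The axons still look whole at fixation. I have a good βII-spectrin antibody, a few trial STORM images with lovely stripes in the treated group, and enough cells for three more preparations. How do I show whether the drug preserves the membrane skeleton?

Plan on measuring both how much of each axon has spectrin and how well that spectrin is ordered. Twelve hours without NGF disrupts the pattern but leaves intensity and coverage unchanged. Your dose maintains the pattern in most regions, yet depletes spectrin from others. Imaging only the stripes would exaggerate the rescue, and pooling bare regions with the rest would mistake missing protein for disordered protein.

1. Prepare four groups, with drug or DMSO in the presence or absence of NGF, all exposed for the same time.

2. Add a βIII-tubulin stain and choose axons with the spectrin channel hidden. Retain any that later prove patchy.

3. Use unbundled axons under 700 nm wide, from about 3 mm beyond the cell bodies to 40 µm before the tip. Proximal axons appear poorly periodic even when healthy. Support for this is limited, so verify the zone in your DMSO cultures with NGF.

4. Take widefield images, binarize both channels, and reduce the tubulin mask to continuous centerlines. Align the channels and discard spectrin signal outside axons. Occupancy equals spectrin-positive centerline length divided by total centerline length. Use a single background-based threshold, then shift it to make sure the groups keep their ranking.

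5. Bin STORM localizations every 10 nm along each axon. Autocorrelate consecutive 1,900 nm segments, average the curves per axon, and take the peak near 190 nm minus the trough near 95 nm. Record your rule for empty segments and test whether including them alters your conclusion.

6. Present the results together. Reduced amplitude with normal occupancy means that the skeleton came apart in place. Normal amplitude with reduced occupancy means preservation with patchy loss. Accept a gap only where tubulin is unbroken and in focus.

The depletion is unexplained and known from one dose in one system, so estimate it from your drug-only group. Do not extend these expectations to other stabilizers or to later times, when proteolysis and fragmentation also cause gaps.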